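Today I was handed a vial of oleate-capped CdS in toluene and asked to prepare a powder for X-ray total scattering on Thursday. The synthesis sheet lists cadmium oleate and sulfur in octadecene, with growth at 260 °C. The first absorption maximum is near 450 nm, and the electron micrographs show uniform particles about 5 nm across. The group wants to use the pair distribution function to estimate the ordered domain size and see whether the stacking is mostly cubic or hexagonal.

My first question is whether this material can go through a normal wash. Oleate-capped CdS is a concern when the sample consists of magic-size clusters, with their narrow bands at 311 or 322 nm. Purification can convert some of those into ordinary dots, and temperature can swap their isomers even in the solid. For such a job I would begin with phenylacetate and manage the temperature throughout, checking spectra as I went, since that remedy has a mixed record between labs.

But these particles are 5 nm across and absorb near 450 nm. They are already ordinary quantum dots, and their long-range order is exactly what I have been asked to measure. I will keep the oleate and use our routine workup.

First I will record an absorption spectrum, as I do for any incoming sample. Then I will add about three volumes of isopropanol per volume of toluene, centrifuge, and pour the supernatant into cadmium waste. I will redisperse the pellet in toluene and repeat once or twice, enough to remove octadecene and free ligand without stripping the surface.

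Next I will dry the pellet under vacuum at room temperature. I can redisperse a speck and compare its spectrum with the first to confirm that the particles came through intact. The rest goes into a sealed capillary, which can wait in a dark desiccator until Thursday.

At the instrument I need the sample, an empty matching capillary and a crystalline standard. The standard gives the instrumental damping, which I must separate from the decay caused by particle size. After subtracting the background and transforming the data, I will fit cubic, hexagonal and mixed models with a size envelope. I expect correlations well past 20 Å and will include them in the fit. Finally, I will compare the domain size with the microscopy diameter.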